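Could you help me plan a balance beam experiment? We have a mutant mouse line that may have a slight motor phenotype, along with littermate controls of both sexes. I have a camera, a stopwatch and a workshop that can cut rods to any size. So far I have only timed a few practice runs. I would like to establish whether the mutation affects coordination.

Make the proportion of trials walked a main outcome. Affected mice sometimes crawl at roughly normal speed, so your stopwatch could miss them.

Order 12, 10, 8 and 6 mm rods and confirm that controls find them progressively harder. Keep the whole series, as sometimes only intermediate rods reveal a difference and sometimes only the narrowest does. Give two days of training, then record three trials per rod, working downward.

Have a blinded scorer assign every trial to walking (paws on top, abdomen clear), crawling (abdomen dragging or limbs clasping) or failure (fall, jump or rescue). Divide each animal's walks by its total attempts. Compare the numbers of majority walkers by Fisher's exact test, requiring p below 0.0125 at each rod.

Only then interpret time and hindlimb slips over the central 70 cm, separately for each style. Follow up extra crawling with body weight, a wire hang and an independent gait task.

Findings vary among laboratories, so check whether your crawlers really match walkers on the same rod.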